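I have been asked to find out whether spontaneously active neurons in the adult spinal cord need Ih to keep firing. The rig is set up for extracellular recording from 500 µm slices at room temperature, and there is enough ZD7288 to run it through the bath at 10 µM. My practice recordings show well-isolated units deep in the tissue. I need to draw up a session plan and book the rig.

My booking depends mostly on how long the drug needs. I would normally allow a quarter of an hour, but that habit comes from thin, warm slices. Here, nearly complete block can take 70–90 minutes, probably in part because the drug reaches deep cells slowly. If I stop early, neurons running on their remaining Ih will look resistant.

That timing rests on very few cells, so I should check it by voltage-clamping a few neurons at my own depth, temperature and flow. I will step from −60 to −130 mV for 1.5 seconds, take steady-state minus instantaneous current as I, and find when 1 − I(t)/I(baseline) flattens near one. A steady firing rate cannot tell me this.

Until then, I will plan on 10 minutes of baseline, 30 in synaptic blockers, and 90 with ZD7288 added. A unit counts as inhibited if its rate in the final five minutes is at most 20% of its rate in the five before ZD7288. Each slice therefore needs 130 minutes, as does each vehicle control.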